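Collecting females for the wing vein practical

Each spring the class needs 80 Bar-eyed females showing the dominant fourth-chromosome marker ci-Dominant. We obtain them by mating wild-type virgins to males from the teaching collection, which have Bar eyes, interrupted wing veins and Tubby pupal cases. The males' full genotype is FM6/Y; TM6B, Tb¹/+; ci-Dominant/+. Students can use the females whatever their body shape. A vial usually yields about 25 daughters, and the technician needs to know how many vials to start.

The Tubby allele in these males is on TM6B, a third-chromosome balancer, and their X balancer is FM6. Bar and Tubby together call for caution when both come from FM7-A. That balancer is an X;4 translocation, with its essential X tip and rDNA on an unmarked fourth. Its males cannot do without that fourth or become homozygous for another, and their marked daughters can fall well short of half. This cross contains no FM7-A, so ordinary planning applies.

1. Expect every regular daughter to carry Bar, because each receives her father's X.

2. Expect about half the daughters to show ci-Dominant, because the father's fourth chromosomes assort independently of his X. Finding 80 therefore takes about 160 daughters.

3. Start eight vials. These should give about 200 daughters, leaving a normal margin for chance and a slow culture.

4. Clear the parents before their offspring emerge, so that the generations do not mix.

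5. Sort the females by eye shape and wing veins. Ignore Tubby, since it segregates independently and does not affect the exercise.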